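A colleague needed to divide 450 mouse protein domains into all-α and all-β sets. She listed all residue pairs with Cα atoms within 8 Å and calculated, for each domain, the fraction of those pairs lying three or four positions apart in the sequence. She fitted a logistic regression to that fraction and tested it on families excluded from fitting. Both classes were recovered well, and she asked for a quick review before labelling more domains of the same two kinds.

The 8 Å cutoff deserves a moment's thought, because it causes trouble in a closely related analysis. When a contact network is reduced to mean degree and mean clustering coefficient, such a long reach creates triangles in helices and sheets alike, and the classes overlap. That analysis calls for a scan of cutoffs, with close attention to the region around 5.5 Å.

Her descriptor, however, is the share of contacts three or four positions apart, and it does not depend on counting triangles. In a helix, those pairs sit about 5 to 6 Å apart, comfortably within her limit. In an extended strand they are roughly 10 Å apart or more, well outside it. An 8 Å cutoff falls between the two and preserves exactly the contrast she is measuring.

Her test is also appropriate, since excluding whole families keeps close relatives from inflating the score. She should keep the cutoff, apply the fitted model to the new domains, and quote the held-out accuracy for each class alongside the labels. There is no reason to rebuild the contact lists.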